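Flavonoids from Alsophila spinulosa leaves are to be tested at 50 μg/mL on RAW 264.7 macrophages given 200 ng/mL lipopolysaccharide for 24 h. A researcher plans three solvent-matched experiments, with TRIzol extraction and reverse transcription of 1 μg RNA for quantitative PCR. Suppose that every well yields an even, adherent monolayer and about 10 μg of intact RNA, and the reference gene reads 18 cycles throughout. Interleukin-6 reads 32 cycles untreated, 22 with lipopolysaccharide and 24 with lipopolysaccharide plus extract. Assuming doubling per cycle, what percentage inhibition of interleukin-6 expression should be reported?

With the reference gene constant, lipopolysaccharide brings interleukin-6 forward by ten cycles, a 1,024-fold induction. With extract, the shift is eight cycles, or 256-fold. Expression is therefore one quarter of the stimulated level, which is 75% inhibition. Subtracting the untreated baseline barely matters, since (1,024 − 256)/(1,024 − 1) is 75.1%.

That fall would mean something different if the extract were killing the cells. However, toxicity severe enough to explain a fourfold drop over 24 h should leave patchy or detached monolayers and less RNA, often degraded. Here every well has an even, adherent monolayer and yields about 10 μg of intact RNA. The measurement also uses equal RNA input and is normalised to a steady reference gene, so a modest loss of cells would not itself lower the result. Cell death is not a credible explanation.

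The researcher should report about 75% inhibition of lipopolysaccharide-induced interleukin-6 mRNA expression at 50 μg/mL, together with the variation across the three experiments.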